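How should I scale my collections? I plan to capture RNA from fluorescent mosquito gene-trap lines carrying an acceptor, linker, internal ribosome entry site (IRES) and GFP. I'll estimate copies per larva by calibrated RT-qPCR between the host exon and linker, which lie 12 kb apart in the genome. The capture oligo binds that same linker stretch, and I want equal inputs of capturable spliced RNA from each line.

Best answer: Genomic DNA is the usual worry, but a 12 kb template won't amplify in short qPCR cycles.

Your assay does recognise only one splice form, which causes undercounting whenever the desired total includes others. Gene traps can fluoresce while using a cryptic acceptor just before the reporter, losing linker and IRES. Anyone seeking all reporter transcripts should therefore anchor in GFP and establish the real junction.

That splicing may well occur in your lines. However, your capture oligo needs the same stretch as your primer, so a message that loses it is neither counted nor captured. The assay measures exactly the population you want.

Keep your primers. Divide the required copies by each line's copies per larva, add your normal allowance for handling losses, and collect that many.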